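Von Willebrand factor sticks at its exit sites when secreting cells are bathed in an antibody to label it. Together with an actin-disrupting drug, this makes storage granules fuse with already-fused ones much more often, probably by delaying membrane retrieval. The drug appears powerful, though alone it does little.

A label can also make a treatment appear weak. The actin reporter Lifeact partly normalises the shape of a fission yeast mutant, probably by affecting filament dynamics, leaving less for a supplement to correct. Labelling both groups equally protects neither experiment, because the label is itself a treatment.

Exercise.

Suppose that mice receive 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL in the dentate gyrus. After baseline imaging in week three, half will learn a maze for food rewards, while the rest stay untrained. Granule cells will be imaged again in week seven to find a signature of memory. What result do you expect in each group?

Solution. As above, all subjects have a label in contact with the structure being tested, so even controls may change. GCaMP6s takes the place of the antibody or Lifeact, and training that of the drug or supplement. This indicator raises granule cell excitability, so activity may climb in both groups and resemble learning. Whether it also magnifies or masks training's effect is unknown.

Expect epilepsy in some animals too. High viral doses of slow indicators in granule cells can trigger generalized seizures that peak around weeks six to eight, whereas GCaMP6f very rarely does. Sacrifice sensitivity and use GCaMP6f, at the lowest workable dose from a full-length pilot with implants and 24–48 hours of video-EEG weekly. Keep the time-matched untrained group, and report and analyse any seizing mice separately.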